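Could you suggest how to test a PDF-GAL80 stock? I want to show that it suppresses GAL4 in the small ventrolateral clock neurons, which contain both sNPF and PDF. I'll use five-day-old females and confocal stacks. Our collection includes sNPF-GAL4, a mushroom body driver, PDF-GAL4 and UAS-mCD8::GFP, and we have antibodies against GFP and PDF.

You'll be reading a missing signal as success, which becomes treacherous when a label fails to reach the cells in the first place. They then look suppressed whatever you do.

That is the trouble with sNPF-GAL4. In the line with counts, even stained 40xUAS-mCD8::GFP shows about zero of these neurons per female hemisphere and under 0.5 in males, despite four containing the peptide. However, you have PDF-GAL4, which labels them reliably, so the ordinary test with the matching driver is sound. Raise PDF-GAL4 reporter flies with and without PDF-GAL80, stain them together, and image at identical settings. A working repressor should remove GFP from the small PDF-positive cells while the controls stay bright.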